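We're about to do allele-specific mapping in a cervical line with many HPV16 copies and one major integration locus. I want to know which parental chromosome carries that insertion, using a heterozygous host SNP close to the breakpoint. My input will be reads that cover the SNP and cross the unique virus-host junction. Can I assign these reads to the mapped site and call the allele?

Yes, assign them directly. Caution is needed when total viral copies or internal viral reads are credited to one array, since a multicopy line can also harbor an unnoticed virus-only tandem array. Every read you will use crosses a unique virus-host junction, which virus-only repeats cannot produce. You therefore have no need for fiber-FISH or a Southern blot here. Apply your normal mapping and base quality filters, remove duplicates, and call the SNP allele linked to the junction.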